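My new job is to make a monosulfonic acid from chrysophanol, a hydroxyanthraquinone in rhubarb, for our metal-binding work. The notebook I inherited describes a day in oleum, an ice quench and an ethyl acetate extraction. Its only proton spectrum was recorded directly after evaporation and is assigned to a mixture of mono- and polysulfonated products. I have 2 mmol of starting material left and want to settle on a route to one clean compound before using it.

I should give the fresh crude a monitored stir in acetonitrile/hexane before attempting any separation. Sulfonation is reversible, so the notebook's spectrum may have caught a mixture that was still changing. The close relative emodin, once out of oleum, loses every extra sulfonic acid group in about three hours under these conditions at room temperature. Even its disulfonated products disappear, leaving one monosulfonic acid. An early column could therefore cost me product, and arguments from crowding or activation will not tell me where the loss ends.

The evidence covers only emodin, and chrysophanol has one fewer hydroxyl group, so I will test a portion first.

1. I will stir 0.5 mmol in 4 mL of oleum for 24 hours at room temperature, pour it cautiously onto ice, extract with ethyl acetate, dry and evaporate. I will skip base washes and rigorous drying, because traces of acid and water may be needed.
2. I will run a proton spectrum immediately, with an internal standard, and write down how long ago I quenched.
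3. All the crude will then go into acetonitrile/hexane to stir at room temperature.
4. At one hour and three hours, I will sample the two layers and any solid, so that partitioning cannot pass for reaction. Each mole fraction is xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), with I a resolved integral and n its number of protons.
5. The standard will show whether the monosulfonic acid really increases. If it is still rising, I will keep going, while watching for regenerated chrysophanol as a sign of overshooting.
6. When the polysulfonated signals are gone, I will try silica with 10:1 ethyl acetate/ethanol, confirm the mass and locate the substituent by two-dimensional NMR.

If the composition stays fixed, I will then have a reason to separate the mixture or try milder sulfonation.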